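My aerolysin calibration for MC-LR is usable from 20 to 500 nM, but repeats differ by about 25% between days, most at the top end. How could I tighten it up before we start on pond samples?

My best bet is a day-to-day change in calibration slope, which shows most at the top. Assuming you're measuring event frequency, run a 50 nM standard on every pore and express results relative to it. Test this first by dividing each existing curve by its own point nearest 50 nM. If they collapse together, normalising will fix most of it.

- If the slopes differ, hold temperature within 1 °C, zero the electrode offset before each run and cover the chamber against evaporation. Check the pore count from the open current.
- If the top end bends, calculate the rate from open-pore time only, excluding blocks and clogs. In 4 M KCl, excess MC-LR can cause two-level blocks that fail to clear. Where this starts is uncertain, so inspect your top traces and cap the curve near 50 nM if they step or stick. Dilute samples above the linear range.
- If the points scatter irregularly, suspect dosing or mixing. Use single-use stock aliquots in glass, keep methanol constant and stir for a fixed time. Collect at least 400 events per point for 5% counting error.

Check the result with an independently prepared standard on three days, aiming for 10 to 15%. For pond samples, standard addition on the same pore is the best fallback, since it also corrects for matrix effects on capture.

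Bear in mind that 20 nM is about 20 µg/L, against a drinking water guideline of 1 µg/L. Try lower standards and longer recordings, since wild-type aerolysin in 4 M KCl can detect about 1 nM. Failing that, concentrate roughly 50-fold on C18, with a spiked recovery check.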